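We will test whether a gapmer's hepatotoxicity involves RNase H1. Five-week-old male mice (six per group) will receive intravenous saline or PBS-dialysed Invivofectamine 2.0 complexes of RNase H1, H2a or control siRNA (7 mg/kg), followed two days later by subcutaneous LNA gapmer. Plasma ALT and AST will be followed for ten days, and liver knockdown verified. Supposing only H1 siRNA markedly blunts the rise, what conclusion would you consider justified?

Consider what a hepatocyte encounters. Within hours of the intravenous dose it takes up lipid and siRNA, and over the next two days the targeted message falls and existing enzyme turns over. The gapmer then arrives over several hours and persists throughout your observation period.

The first risk is that the lipid complexes themselves injure the liver and release ALT and AST. Such injury is usually mild and peaks within a day or two, whereas gapmer injury typically builds over several days. More importantly, the control and H2a siRNA groups receive the same carrier and RNA dose. To produce your result, pretreatment would have to cause much of the enzyme rise in both those groups while sparing the H1 group, which is unlikely. The saline comparison and a bleed just before gapmer dosing would reveal it.

The second is whether the cell is still depleted when it matters. Hepatocytes divide fairly slowly even at five weeks, and siRNA silencing generally lasts a week or more. Residual or returning H1 would weaken protection, so it could explain a partial effect or late rise, but could not create the protection you describe.

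The third is that H1 siRNA might protect incidentally, through an off-target effect or reduced gapmer uptake. This would have to be both large and peculiar to that sequence, which is much less likely than loss of the enzyme known to cleave gapmer-bound RNA. A second H1 siRNA and liver gapmer measurements would strengthen the case.

With knockdown verified, I would conclude that this gapmer's hepatotoxicity depends substantially on RNase H1, with no evidence of a comparable requirement for H2a at the depletion achieved. That supports RNA cleavage as the likely trigger. It does not tell you whether the damaging cleavage involves the intended target or other transcripts, or whether other gapmers behave the same way.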